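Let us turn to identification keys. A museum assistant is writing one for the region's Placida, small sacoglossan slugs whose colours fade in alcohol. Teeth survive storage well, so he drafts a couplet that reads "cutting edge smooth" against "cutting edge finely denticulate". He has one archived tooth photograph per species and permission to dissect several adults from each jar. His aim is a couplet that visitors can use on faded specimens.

Ask yourselves whether one slug could key out both ways. In Elysia it could, because a smooth working tooth can share a radula with denticulate older ones. Whether Placida does this needs checking, and single photographs cannot tell him. He should take scanning electron micrographs of all accessible, mature teeth in those adults, covering the ascending limb and the whole descending limb, and list each edge's state against its position. Any mixture belongs in the species account, and it means that the couplet needs other characters to work.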